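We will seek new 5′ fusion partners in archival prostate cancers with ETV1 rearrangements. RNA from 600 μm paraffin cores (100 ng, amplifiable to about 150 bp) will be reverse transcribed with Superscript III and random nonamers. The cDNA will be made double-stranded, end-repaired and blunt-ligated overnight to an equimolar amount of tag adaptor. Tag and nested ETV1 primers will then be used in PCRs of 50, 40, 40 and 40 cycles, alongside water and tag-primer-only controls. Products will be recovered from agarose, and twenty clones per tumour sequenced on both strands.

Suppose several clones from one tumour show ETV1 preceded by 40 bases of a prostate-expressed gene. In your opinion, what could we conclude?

Let's start with what a clone reports: one molecule had a tag at one end and ETV1 at the other. It doesn't tell us when the pieces between them were joined.

Could reverse transcription or 170 PCR cycles join them? Template switching happens, usually at shared sequence, so we would inspect the junction for homology. But we have a much more direct route. We make short, blunt, phosphorylated cDNAs and ligate them overnight with only equimolar adaptor. An ETV1 end is then roughly as likely to meet another cDNA as an adaptor, and the chimera can still acquire a tag and amplify.

So what would we see if this fusion didn't exist? We would still find ETV1 preceded by short pieces of abundant RNAs, which here means prostate-expressed genes. Several identical clones could descend from one ligation event. Both controls could stay clean, because one lacks cDNA and the other lacks ETV1 primers.

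The junction helps us choose. A real fusion usually joins a partner's splice donor precisely to an ETV1 splice acceptor, in the sense orientation. Ligation usually joins arbitrary positions, in either orientation.

We therefore have only a candidate, and probably a ligation artefact unless it joins exact exon boundaries. We should run junction-spanning RT-PCR, with a product of about 100 bp, on fresh, unligated cDNA from that tumour and negative control tissue, then confirm the partner by FISH. For further screening, we should A-tail the cDNA and use excess T-overhang adaptor.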